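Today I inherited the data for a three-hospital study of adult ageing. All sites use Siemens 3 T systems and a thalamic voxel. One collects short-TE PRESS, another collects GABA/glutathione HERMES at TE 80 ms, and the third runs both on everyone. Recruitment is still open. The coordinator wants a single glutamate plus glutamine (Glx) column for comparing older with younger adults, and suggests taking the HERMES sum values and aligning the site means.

Aligning means would work if the sequences differed only by an offset. I cannot assume that. The biases change with Glx level, and someone high on PRESS may be middling on either HERMES estimate. Shifting or stretching the scale will not restore that person's place, and tissue correction is no reliable rescue.

Is the sum at least the better HERMES option? Probably not, despite escaping subtraction. The GABA difference spectrum also uses the whole acquisition. In the adult thalamus I should allow for coefficients of variation (CVs) of roughly 20% with PRESS, 35% with the difference spectrum and 50% or more with the sum. Sum Glx can also move with linewidth, so broader lines in older people could pass for an age effect.

I will decline to build the pooled column and ask every hospital to run same-voxel short-TE PRESS as our primary measure. HERMES gets a separate exploratory analysis, with the difference estimate declared in advance and the sum as a sensitivity test.

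With ages masked, I will tabulate SD/mean and the Glx-linewidth correlation for each thalamic measure on each scanner. I need the frequency traces too, because drift changes co-edited Glx. After unmasking, I will compare quality across age groups and put linewidth and scanner in the models.

Recruitment needs another look. At 80% power and two-sided α = 0.05, I need about 16 × (CV/d)² per group for a percentage difference d. With d = 20, my three rough CVs imply 16, 49 and at least 100 people.

The third hospital lets me test all this, which matters because published experience is mixed and fitting choices can even reverse the bias. For each HERMES estimate against PRESS, I will obtain a consistency intraclass correlation and a Spearman correlation controlling for linewidth. I will then regress percentage differences on pair means, reading a slope as possible proportional bias. Unless consistency clears about 0.75, I will not consider substitution.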